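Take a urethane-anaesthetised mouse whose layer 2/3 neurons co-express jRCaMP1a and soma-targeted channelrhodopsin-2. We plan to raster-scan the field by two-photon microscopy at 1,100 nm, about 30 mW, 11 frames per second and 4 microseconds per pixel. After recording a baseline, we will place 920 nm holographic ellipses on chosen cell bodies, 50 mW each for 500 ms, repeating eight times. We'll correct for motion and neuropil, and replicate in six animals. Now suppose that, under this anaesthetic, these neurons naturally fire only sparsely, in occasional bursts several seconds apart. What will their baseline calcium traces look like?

Let's begin with what the indicator does to a burst. jRCaMP1a brightens over roughly a few hundred milliseconds and decays over a second or more. At 11 frames per second we sample every 91 ms, so we can follow that shape comfortably, although the spikes within a burst will merge.

Before drawing the trace, we should ask whether the imaging beam could itself open channelrhodopsin-2 and make these cells fire. To change the baseline, it would have to deliver enough current to move a neuron many millivolts towards threshold. However, two-photon excitation of this opsin peaks near 920 nm, and 1,100 nm lies far out on its weak red tail. We are also using a modest 30 mW and dwelling for just 4 microseconds per pixel. If a soma covers roughly a hundred pixels, it receives about 0.4 ms of light per frame, one small patch at a time. The channels close in roughly 10 to 20 ms, so little current carries over to the next frame. Soma targeting concentrates the opsin where we scan, but hardly makes up for such poor excitation. Compare that with our deliberate stimulus, which covers the whole soma at the best wavelength for 500 ms. Any depolarisation from scanning should be too small to alter firing appreciably.

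So we draw a mostly flat, somewhat noisy line, interrupted every several seconds by a transient with a quick rise and a slow tail. Bursts should give roughly tens of percent in ΔF/F, depending on spike count and expression, while single spikes may be lost in the noise. Closely spaced bursts will ride on each other's tails, and some will coincide across neighbours because urethane promotes shared up states. We should see the cells' natural sparse activity, with no sustained climb or extra firing when scanning starts.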